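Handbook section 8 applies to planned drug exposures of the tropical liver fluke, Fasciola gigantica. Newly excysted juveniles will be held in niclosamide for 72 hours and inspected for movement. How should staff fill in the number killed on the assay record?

1. Record stillness as motility inhibition. Niclosamide immobilises newly excysted Italian-strain Fasciola hepatica, yet most stain alive after three days. If F. gigantica behaves similarly, which needs checking, movement counts would inflate killing.
2. Wash, then stain with fluorescein diacetate (0.5 µg/mL) and propidium iodide (4 µg/mL) for 20 minutes at 37°C in darkness, because these distinguish viable (green-only) from dead (red-only) flukes.
3. Require green solvent controls and red killed controls, because they validate the stain in this species.
4. Enter red-only counts, crediting the drug only when they exceed solvent across replicates.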